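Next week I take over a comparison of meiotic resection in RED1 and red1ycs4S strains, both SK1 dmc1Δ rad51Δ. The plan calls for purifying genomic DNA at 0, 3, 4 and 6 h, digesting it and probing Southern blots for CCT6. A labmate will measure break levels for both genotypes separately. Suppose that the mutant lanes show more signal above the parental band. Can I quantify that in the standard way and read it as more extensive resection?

Yes, I can. These genotypes do cause trouble when resection is inferred from whole-nucleus Rfa2 staining, because low Red1 makes large Rfa2 clumps more frequent and such clumps can arise without resection. My signal, however, comes from a probe hybridizing to purified DNA. RPA clumps add nothing to it, so the standard analysis applies.

First, I will digest equal amounts of DNA under identical conditions and run both strains on the same gel, each with its own 0 h sample. I will keep the exposure within the imager's linear range, including the strong parental band.

Second, I will identify the species in each lane. The break fragment runs below the parental band and smears as it is resected. When resection passes a restriction site, the enzyme can no longer cut there, which produces the bands above the parental one.

Third, I will subtract the membrane background and calculate, for each time t:

Long-resection fraction = (upper bands ÷ whole lane) at t − (upper bands ÷ whole lane) at 0 h.

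If the upper bands were to hold 8% of a lane at 6 h and 1% at 0 h, for example, I would enter 7%.

Fourth, I will put those values beside my labmate's break measurements, because either more breaks or longer tracts can increase the amount of extensively resected DNA. In this background, red1ycs4S makes somewhat fewer breaks. Stronger upper bands from an equal or smaller number of breaks mean that more of those breaks have been resected a long way.

Finally, I will repeat the time course with independent cultures and plot each replicate. If the supposed pattern holds, I will report that the mutant resects further at CCT6. The blots go ahead as planned.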